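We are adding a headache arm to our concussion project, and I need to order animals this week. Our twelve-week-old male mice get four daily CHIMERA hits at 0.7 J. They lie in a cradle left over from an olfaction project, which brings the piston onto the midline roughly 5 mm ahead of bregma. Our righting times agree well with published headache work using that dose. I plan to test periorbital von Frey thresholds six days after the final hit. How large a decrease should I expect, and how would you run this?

With that cradle, expect thresholds close to sham. On your schedule, hits over bregma can lower thresholds by most of a gram, while hits about 5 mm forward tend to change them very little. Your righting times cannot tell these outcomes apart. They reflect loss of consciousness, which occurs at both sites and need not involve trigeminal sensitization. I would proceed in this order.

1. Adjust the cradle so that the piston is centered over bregma. This matters more than anything else here. Set each head by external landmarks, ink the piston, and check the mark it leaves.
2. Take your provisional effect size only from work that used the site you will actually strike.
3. Run a pilot with sham and bregma groups, adding the old position if you still hope to use it. Keep both injured groups at 0.7 J. Fit threshold = sham mean + site effect, and estimate the bregma minus forward difference directly, with a confidence interval. Size the main order from the effect and variability at your chosen site.
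4. Score grimace around day five after the last hit, and measure Egr1 expression in the trigeminal ganglion around day seven. Brain Gfap, Aif1 and Cd68 cannot confirm the phenotype alone, since forward hits can raise glial expression without detectable allodynia.
5. If mice right slowly but have normal thresholds, inspect the contact point before raising the energy or questioning the filaments. Use the bregma group as your positive control.

The evidence for this site dependence is thin, and it sets no exact boundary, so your pilot is a real test. Forward hits might still cause spontaneous pain, small threshold shifts, or changes on other days. Add test days and grimace scoring in that group if those possibilities matter to you, and check again before moving to females, another energy or another device.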